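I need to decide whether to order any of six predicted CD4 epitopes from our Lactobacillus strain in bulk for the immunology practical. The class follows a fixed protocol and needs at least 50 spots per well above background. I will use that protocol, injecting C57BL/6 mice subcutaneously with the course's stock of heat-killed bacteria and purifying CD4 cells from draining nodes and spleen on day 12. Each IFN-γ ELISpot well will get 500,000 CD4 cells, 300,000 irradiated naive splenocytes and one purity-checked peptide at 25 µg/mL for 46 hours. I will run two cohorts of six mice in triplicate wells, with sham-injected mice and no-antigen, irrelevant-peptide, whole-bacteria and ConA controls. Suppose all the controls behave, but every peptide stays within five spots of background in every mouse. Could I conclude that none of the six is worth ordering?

Five spots is a long way from the fifty the class needs. With twelve mice across two cohorts and triplicate wells, I cannot plausibly blame a gap that large on sampling noise or one poor injection. A peptide dependable enough for a practical should have shown itself in most of those animals.

Could the assay have missed a strong response? ConA shows that the cells can make IFN-γ and that the plate detects it. More tellingly, a response to whole bacteria in immunized mice, above that in sham mice, shows that priming worked and that the irradiated splenocytes can present antigen to these CD4 cells. Quiet no-antigen and irrelevant-peptide wells rule out a background high enough to bury the signal. The peptides have been checked for purity, and 25 µg/mL is ample for ordinary CD4 stimulation, so neither bad material nor underdosing is a likely explanation for six failures.

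Some of the sequences could still be real epitopes. Their source proteins might be scarce in this heat-killed stock, or other epitopes might dominate the response. They might elicit cells that make a different cytokine, or need an adjuvant, a boost or live bacteria to become detectable. My controls do not exclude those possibilities, and they would matter if I wanted to claim that mice cannot recognize these peptides.

The students, however, will use the same stock and the same fixed protocol that I am testing. Anything in that procedure that keeps a peptide silent for me should keep it silent for them. Finding a response under another regimen would use more mice and time without changing the purchase, because the class could not adopt that regimen. Nor is there much reason to expect a bulk batch of the same sequence to perform ten times better.

So yes, I would conclude with high confidence that none of the six is worth ordering for this practical. I would run the test as designed and, given that result, leave all six off the order.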